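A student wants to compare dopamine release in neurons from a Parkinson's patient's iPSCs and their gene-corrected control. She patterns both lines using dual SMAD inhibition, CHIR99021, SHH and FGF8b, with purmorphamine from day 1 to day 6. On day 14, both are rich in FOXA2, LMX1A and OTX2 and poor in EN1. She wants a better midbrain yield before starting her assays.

She should try keeping 2 µM purmorphamine until patterning ends and judge the result by EN1 co-expression.

Question 1: Why revisit purmorphamine when FOXA2 is already high?

Answer: FOXA2, LMX1A and OTX2 become common before cells are fully specified as midbrain. Further Hedgehog stimulation can add many EN1-positive cells without shifting those percentages. Early withdrawal therefore belongs beside WNT and FGF8 among the suspects.

Question 2: How should she choose a duration?

Answer: For each line, she runs short and continuous exposure side by side at least three times, with the same harvest day and all other factors fixed. She selects whichever reliably gives more EN1/LMX1A double-stained cells per total nuclei without sacrificing FOXA2 or OTX2. This local test matters because the effect has little independent confirmation.

Question 3: What could make an apparent gain misleading?

Answer: Extra EN1 RNA may come from cells that were already positive, and EN1 protein may mark anterior hindbrain. She needs cell counts, OTX2 co-staining, low GBX2 and KROX20, and eventually TH-positive neurons that keep EN1 and FOXA2.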